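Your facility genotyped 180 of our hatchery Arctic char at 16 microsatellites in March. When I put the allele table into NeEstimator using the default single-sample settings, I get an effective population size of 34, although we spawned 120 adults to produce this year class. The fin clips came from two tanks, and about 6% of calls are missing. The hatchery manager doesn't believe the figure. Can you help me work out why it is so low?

A figure of 34 could well be right. The linkage disequilibrium method applied to one year class estimates roughly the effective number of breeders, and a quarter to a half of the number spawned is common in hatcheries.

The likeliest cause is unequal parental contribution, especially if milt was pooled or family survival varied. Check the sex ratio too, since 20 males and 100 females give only about 67 before any other losses.

Next, ask whether those two tanks represent the whole year class. If they hold particular spawning dates or size grades, you have measured only those families. Analyse each separately, since pooling distinct groups can also depress the estimate, and sample across all tanks if families were missed.

Genotyping is a less likely explanation, and 6% missing calls should matter little. Rerun without fish or loci missing over 20%, or loci showing null alleles or duplication, which is common in char. The method also mistakes physical linkage for drift, so if the panel is unmapped, BLAST the primers against a char assembly and keep one marker from any overlapping or closely linked pair. Compare allele frequency cutoffs of 0.02 and 0.05 and report jackknife intervals. If you used strictly single-pair crosses, select monogamy, which roughly doubles the estimate.

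The best check is to reconstruct families in COLONY, including broodstock genotypes if available. Offspring counts per parent should persuade the manager. If a few dominate, use factorial crosses with separate milt and equalise family sizes next season.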